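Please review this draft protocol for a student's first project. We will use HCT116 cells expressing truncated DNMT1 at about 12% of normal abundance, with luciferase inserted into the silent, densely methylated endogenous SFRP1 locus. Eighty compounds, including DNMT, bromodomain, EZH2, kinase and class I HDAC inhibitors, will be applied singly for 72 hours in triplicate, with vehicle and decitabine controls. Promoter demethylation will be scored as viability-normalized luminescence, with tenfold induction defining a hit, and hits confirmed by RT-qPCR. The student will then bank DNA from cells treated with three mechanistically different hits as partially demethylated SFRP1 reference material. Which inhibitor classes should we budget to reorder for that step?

We get light when the SFRP1 locus is transcribed and luciferase is made. What we want to bank is DNA that has lost methyl groups, so we need to know whether a compound can give us the first without the second.

We can set aside luciferase stabilization and distortions from viability normalization, since RT-qPCR should expose both. But RT-qPCR also measures expression, and will confirm any compound that permits transcription from a promoter that remains methylated. Decitabine shows us that demethylation can activate the reporter, without showing that every hit works that way.

Could dense methylation keep the other classes below threshold? In ordinary HCT116 cells we might lean on that, as HDAC inhibitors alone generally reactivate such genes poorly. Here, though, we have only about 12% of normal DNMT1, in truncated form, so silencing is likely to be easier to breach. Tenfold above a nearly silent baseline may also be very little transcription. Class I HDAC inhibitors could well pass both tests by increasing histone acetylation while leaving CpG methylation intact. Any EZH2, bromodomain or kinase hit could likewise act through chromatin or transcription. Once we purify the DNA, those changes are gone, and our reference could be indistinguishable from vehicle DNA.

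DNMT inhibitors have a direct route to the material we want, since 72 hours allows a few rounds of replication without maintenance methylation. Indirect demethylation by another class is possible, but nothing in this screen would establish it. Choosing three different mechanisms actually steers the student towards mislabelled samples.

That risk is serious enough to change the banking step. We should budget to reorder only DNMT inhibitors, such as decitabine, azacitidine and a non-nucleoside DNMT1 inhibitor if it scores, and describe the screen as measuring reactivation. Before labelling any DNA as partially demethylated, we should bisulfite sequence its SFRP1 promoter alongside DNA from vehicle-treated cells.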